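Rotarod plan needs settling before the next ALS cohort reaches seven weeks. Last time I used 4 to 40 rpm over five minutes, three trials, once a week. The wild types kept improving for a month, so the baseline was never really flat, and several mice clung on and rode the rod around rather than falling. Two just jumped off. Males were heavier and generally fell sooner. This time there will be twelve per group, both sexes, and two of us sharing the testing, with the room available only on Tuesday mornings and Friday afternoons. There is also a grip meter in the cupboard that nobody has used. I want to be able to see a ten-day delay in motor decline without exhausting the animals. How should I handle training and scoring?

Keep your 4 to 40 rpm ramp, but front-load the training and test on both days, since weekly sampling barely resolves ten days. Start at five weeks if possible, giving four training sessions, the first with a minute at constant 4 rpm. Average the two week-seven sessions as baseline. Three trials with 15-minute rests twice weekly shouldn't exhaust them, and concurrent wild types will show any residual learning.

End a trial at a fall, one full passive rotation or 300 seconds, record which, and average the three. Repeat an obvious jump once after a rest, and agree exclusion rules for persistent jumpers now. Score mice too weak to stay on as zero.

Both testers should be blinded and keep the same mice, balanced by group and sex. Weigh every session, and include sex, baseline weight and test slot in a mixed model, because mornings and afternoons may differ. Make your primary endpoint the age at the first of two consecutive sessions below 70% of each mouse's baseline. Twelve per group gives about 80% power for ten days if its standard deviation is around eight days, so check last cohort's spread.

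Use the grip meter on Fridays, 30 minutes after rotarod, averaging three pulls with one operator who has practiced on spare mice. It depends little on learning, making it a good fallback.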